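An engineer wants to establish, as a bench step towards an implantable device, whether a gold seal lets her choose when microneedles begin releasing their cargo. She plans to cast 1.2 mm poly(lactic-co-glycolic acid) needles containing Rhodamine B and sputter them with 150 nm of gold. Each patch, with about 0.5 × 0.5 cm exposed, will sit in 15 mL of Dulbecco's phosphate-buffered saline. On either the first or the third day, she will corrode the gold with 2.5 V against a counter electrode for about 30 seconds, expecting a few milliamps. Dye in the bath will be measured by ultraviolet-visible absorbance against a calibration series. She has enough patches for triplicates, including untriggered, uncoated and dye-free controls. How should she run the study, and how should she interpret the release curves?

Your standards will be in fresh saline, whereas triggered samples will contain electrolysis products, so consider whether those change the reading. Roughly, 0.25 cm² of your film holds 70 µg of gold, somewhat more allowing for the needles, giving about 25 µM in the bath. Gold chloride complexes absorb mainly in the ultraviolet, well away from Rhodamine B at about 554 nm. Any colloidal gold could overlap, but a triggered dye-free patch will reveal that.

Dye destruction would not cancel against that blank. At 2.5 V you could generate some active chlorine, which bleaches rhodamine. However, 3 mA for 30 seconds supplies 90 mC, and dissolving the gold takes roughly 100 mC, so gold should consume much of the charge. Most dye is also still inside the polymer during the pulse. Residual oxidant could trim early readings, but is unlikely to conceal sustained release, and bleaching cannot create a false rise.

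Run the study as planned, at 37 °C, protected from light and evaporation, with the contacts and patch backs sealed. Record the current, trigger the dye-free controls too, and sample just before the pulse and frequently afterwards, correcting for withdrawn volume. Spike some triggered blank with known dye to confirm recovery, and replace the bath after triggering if recovery is low.

Expect uncoated patches to release from immersion, and sealed patches to stay near baseline until triggered. A rise that follows the day-one or day-three pulse, while untriggered patches stay flat, demonstrates control of onset. Any earlier rise measures seal leakage. Subsequent release should be gradual, and day-three slopes may differ if water has already entered the polymer.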